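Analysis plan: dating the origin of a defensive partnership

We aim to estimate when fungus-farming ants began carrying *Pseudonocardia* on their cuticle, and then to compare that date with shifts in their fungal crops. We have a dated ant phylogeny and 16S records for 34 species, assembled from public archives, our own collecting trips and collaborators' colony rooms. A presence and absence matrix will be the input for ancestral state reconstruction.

A few false presences on early branches could make the origin tens of millions of years too old, so a detection alone will not count as presence. Captive ants can acquire cuticular *Pseudonocardia* that wild conspecifics lack, and lasting retention of native strains in *Acromyrmex* does not vouch for other genera. Several lineages also carry nearly identical *Pseudonocardia* in the gut, which whole-ant extracts include.

1. We will first audit every record for time in captivity, tissue, detection method and number of colonies.
2. We will keep three characters: cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria. Blooms and glands will not establish the genus, and a 97% 16S match will not establish location.
3. To fill gaps, starting with early branches, we will preserve newly emerged workers and foragers from several colonies at collection. Dissected propleural plates and guts will be sequenced separately, without culturing.
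4. Consistently positive field cuticles will be coded present. Adequately sampled negative field cuticles will be coded absent, with any captive positives reported as probable laboratory acquisition. Species with only captive or whole-ant records will be coded unknown.
5. We will judge traces against blanks and known field carriers, without requiring dominance. For no positives among n independent colonies, we will report the 95% upper prevalence bound, 1 − 0.05^(1/n), assuming reliable detection.
6. We will reconstruct the origin using all records, then field records, then field cuticles only, noting whether conflicts disappear. We will repeat this with rarefied and unrarefied counts, and with sporadic carriers coded both ways.

The comparison with crop shifts will use the field-cuticle date and its uncertainty. Absences will apply only to the populations and body sites sampled. Evidence for acquisition rests on few colonies from one region, so we will check it by resampling our newly collected colonies after captivity.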